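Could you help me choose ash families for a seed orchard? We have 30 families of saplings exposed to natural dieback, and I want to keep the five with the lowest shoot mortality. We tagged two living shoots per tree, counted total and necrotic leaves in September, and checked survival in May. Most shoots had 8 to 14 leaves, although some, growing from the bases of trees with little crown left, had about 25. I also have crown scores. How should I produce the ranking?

Very vigorous ash shoots, typically collar sprouts on badly damaged saplings, can show little necrosis or mortality despite their susceptible hosts. Pooling them could put your worst families in the orchard.

Set aside shoots with more than 20 leaves and report them separately. Rank families on ordinary shoots, then restore the vigorous ones to see which ranks change. Judge trees with only sprouts by their crown damage. Evidence for this pattern is thin, so check the cutoff by plotting both outcomes against leaf count and origin. A healthy sprout does not demonstrate resistance.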